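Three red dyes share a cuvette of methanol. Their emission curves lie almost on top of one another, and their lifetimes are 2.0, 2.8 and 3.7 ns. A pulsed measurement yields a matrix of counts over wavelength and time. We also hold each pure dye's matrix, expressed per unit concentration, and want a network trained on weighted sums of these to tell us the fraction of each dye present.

Factor any mixture as M(λ,t) = A(λ)D(λ,t), where A is peak height and D starts at 1. With similar spectra, composition barely changes A's shape, so slight experimental changes in that shape imply large, false changes in composition. Overall scaling retains this sensitivity, which testing on sums conceals.

Therefore use D = M/A(λ), which keeps the lifetime contrast. Compute it after summing references, and likewise for measurements. Its noise grows as A falls, so omit the same weak channels throughout. Experimental support is narrow, so compare against overall scaling using real, known mixtures.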